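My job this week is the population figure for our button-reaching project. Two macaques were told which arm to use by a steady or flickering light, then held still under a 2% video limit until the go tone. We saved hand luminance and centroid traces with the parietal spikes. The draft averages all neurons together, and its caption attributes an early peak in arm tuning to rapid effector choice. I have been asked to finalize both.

Signing off now could present one monkey's twitch as a choice signal common to both. The video limit allows tiny movements that depend on the instruction, and pooling hides whose neurons supply the peak.

I'll split everything by animal and start with behavior. Using only accepted trials, I'll express each hand's traces relative to their values before the light, then predict the instructed arm through cue and delay with cross-validated linear discriminant analysis. Shuffling the labels gives me the chance distribution. I'll also view the hands individually, since just one might move, and line up any deflection with the neural peak.

What matters most is whether a monkey with uninformative motion has the peak. If so, visible movement is an unlikely explanation there, although isometric contraction would need electromyography. If the peak belongs only to an animal whose motion gives away the arm, my caption will say “possibly movement-related.” A correspondence across two animals is too thin for stronger wording. If both give it away, neither can carry the claim about choice.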